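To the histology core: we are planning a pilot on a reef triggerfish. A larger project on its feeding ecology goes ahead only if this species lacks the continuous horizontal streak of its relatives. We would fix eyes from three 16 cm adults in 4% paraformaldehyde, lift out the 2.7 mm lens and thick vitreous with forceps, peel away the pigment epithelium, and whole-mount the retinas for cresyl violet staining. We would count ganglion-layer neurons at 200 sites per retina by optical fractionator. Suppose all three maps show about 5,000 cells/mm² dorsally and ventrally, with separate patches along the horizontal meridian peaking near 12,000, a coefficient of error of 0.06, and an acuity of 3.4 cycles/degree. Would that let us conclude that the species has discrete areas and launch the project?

The project depends on the gaps between the patches, so we need to ask whether a continuous streak could give us this same map.

The coefficient of error cannot tell us, because it describes the precision of the total count, including any bias in the tissue. Nor can the acuity, which is calculated from peak density and lens size and says nothing about the gaps. Displaced amacrine cells will be in our counts, but they would more likely flatten the contrast than cut a ridge into pieces. Uniform shrinkage would rescale the densities without changing the pattern. Peeling the pigment epithelium mainly endangers the photoreceptors, on the opposite face from the cells we count.

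The ganglion cells, however, lie just beneath the inner limiting membrane, to which the vitreous is attached. When we pull thick, fixed vitreous away with forceps, that force reaches their layer and could lift off pieces of it. Where vitreous stays behind, it could keep cresyl violet from reaching them. Either would lower local counts in a mount that looks whole, and a streak affected in a few places would become a row of peaks along the horizontal meridian. That is just where our patches lie, and where the relatives have their streak. Agreement among three fish is limited comfort, since all would undergo the same dissection. We do not know that this damage would occur, but the maps cannot exclude it.

Sampling could add to the problem. With 200 sites over the whole retina, a narrow ridge could pass between grid rows in places and appear beaded. Even real peaks might sit on a continuous band that remains well above 5,000 cells/mm².

So I am confident that these maps alone would not justify launching, although discrete areas remain possible. We should count contiguous fields across the gaps, and keep each fish's other eye for serial sections through the meridian with the vitreous left in place. We launch only if density between the patches falls to near the dorsal and ventral level in that undisturbed tissue too.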